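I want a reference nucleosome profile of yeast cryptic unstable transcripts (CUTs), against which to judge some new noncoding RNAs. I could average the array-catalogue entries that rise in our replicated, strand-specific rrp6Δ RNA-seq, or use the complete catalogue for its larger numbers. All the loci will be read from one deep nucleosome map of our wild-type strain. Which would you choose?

Batch differences needn't trouble you, since reference and candidates share one map.

Consider instead whether everything entering the reference is the same kind of thing. An average of unlike parts softens what is distinctive in each and may describe none of them. Psychologists meet this when they switch a practised sequence of button presses: people soon adapt, so averaging the whole block probably understates the initial slowing.

Your unlike parts are entries that accumulate without Rrp6 and entries that don't. Roughly a fifth of the array list goes unconfirmed, probably in part because some are stable transcripts, and that minority supplies most of the list's mild 3′ nucleosome dip. With the complete catalogue, a new RNA with some 3′ depletion could look more CUT-like than it is.

Take the first option, and verify membership before building the reference. Require a sustained mutant-to-wild-type ratio of about two, treating faint entries as undecided. Plot confirmed and unconfirmed sets separately over 500 bp at each end, and check that nearby cutoffs give the same picture. Then compare your new RNAs with the confirmed curve.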